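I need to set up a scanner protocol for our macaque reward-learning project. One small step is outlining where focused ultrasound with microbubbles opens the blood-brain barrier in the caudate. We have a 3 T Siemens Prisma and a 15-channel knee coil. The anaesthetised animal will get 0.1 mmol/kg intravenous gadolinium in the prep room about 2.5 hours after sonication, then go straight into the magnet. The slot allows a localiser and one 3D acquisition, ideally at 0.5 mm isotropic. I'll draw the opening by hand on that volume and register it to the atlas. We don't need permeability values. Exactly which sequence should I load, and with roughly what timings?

The usual 3D T1 sequence on a Prisma is MPRAGE, which was designed to separate grey from white matter. It shows gadolinium well when enhancement is strong or a baseline can be subtracted. Here the leak may be modest, there is no baseline, and the caudate borders the internal capsule.

Caudate T1 at 3 T is roughly 1.3 s, against 0.85 s for white matter. With a relaxivity near 4 per mM per second, a tissue concentration of 0.1 mM would close that gap. On MPRAGE, opened caudate could therefore resemble adjacent white matter, obscuring the border to be drawn. Spoiled gradient echo gives a flatter background but leaves vessels bright. Short-TR SPACE gives both modest grey-white contrast and suppression of flowing blood, which suits tracing from one volume, although results on its advantage over MPRAGE differ between labs.

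Weaker anatomical contrast should not defeat atlas registration, because the ventricles and brain outline remain clear. Echo-train blurring is limited by keeping the train short. The 2.5-hour delay is acceptable, since openings generally persist for several hours, and transfer and positioning give gadolinium time to accumulate. Choroid plexus will enhance, but is recognisable by its ventricular position.

Signal at 0.5 mm in a knee coil is limited, which argues against acceleration. Acquiring 256 by 208 phase-encoding steps at 30 echoes per 700 ms takes about 21 minutes, reasonable under anaesthesia.

Load 3D T1-weighted SPACE without inversion preparation: sagittal, 0.5 mm isotropic, TR 700 ms, minimum TE (about 15 ms), T1 variable flip angles and turbo factor 30. Use a 160 by 128 mm field, 208 slices, one average and no acceleration, taking about 21 minutes. Start roughly 15 minutes after injection. This is very likely to show a typical opening, although its faintest margin will be less certain.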